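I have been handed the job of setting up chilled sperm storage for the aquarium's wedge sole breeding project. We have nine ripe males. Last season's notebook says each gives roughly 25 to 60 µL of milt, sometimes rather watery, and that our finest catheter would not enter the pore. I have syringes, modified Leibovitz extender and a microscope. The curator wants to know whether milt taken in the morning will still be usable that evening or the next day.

Without a catheter I will be pressing milt out, and urine will almost certainly come too. My instinct is to collect dry, choose the good drops and dilute at the bench. But in Senegalese sole, urine seems to set sperm off early by altering osmolality and pH, and a few minutes undiluted shortens their storage life. Choosing drops would also waste what little I get. The extender needs to be waiting in the syringe.

1. Before netting a male, I will load 100 µL into a 1 mL syringe, four times my lowest expected yield. I will push it to the tip and note the reading.
2. I will massage the testes gently and repeatedly, then press along the ducts towards the pore.
3. I will draw each drop into the extender as it appears, watery or not, and mix gently. I will keep the first portion, which may be the best, though the evidence is weak.
4. Only then will I measure, subtracting the preload and checking tiny totals by pipette in a microtube.
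5. I will top up to four parts extender per part milt. A total of 140 µL means 40 µL of milt, so I would add 60 µL. If I overshoot, I will record total volume divided by milt volume as the dilution factor.
6. I will hold the tube over ice, then store it at 4°C.
7. At 0, 6 and 24 hours, I will activate 1 µL in 20 µL of seawater and read at 30 seconds, in triplicate. I will report how many samples still move and their motility, and reject nearly motionless ones for breeding.

I should expect a decline by evening regardless. I am also borrowing from another species, where the benefit is known for motility rather than fertility. So I will collect both ways from each male, alternate which comes first, and compare the samples fresh and stored.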